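A row of tubes holds a peptide-bearing gadolinium contrast agent at increasing concentrations. You plot relaxation rate against concentration and call the slope its potency. But potency can itself rise with concentration, probably because the molecules associate, and then your single slope overstates the dilute value. Notice what is general here. You dictated part of the model, the remaining part soaked up your mistake, and the plot still looked fine.

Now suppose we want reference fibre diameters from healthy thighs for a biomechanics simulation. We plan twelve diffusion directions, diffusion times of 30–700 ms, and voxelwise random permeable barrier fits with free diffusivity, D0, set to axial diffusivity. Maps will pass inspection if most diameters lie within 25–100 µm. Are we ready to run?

Where the chemist dictated a straight line, we have dictated D0, and our membrane parameters must give way as the slope did. Axial diffusivity is probably too high, so the simulation would inherit undersized, overly permeable fibres. Our inspection could easily miss this, since random parameters mostly land in that range too.

So we need a calibration first. Fit all three parameters to region-averaged radial diffusivity, and find the cohort's ratio of D0 to axial diffusivity, which should be about 0.9. Multiply each person's axial value by that ratio, and hold the membrane time scale within 350–750 ms. Pass on the diameters, but withhold permeability, which those settings largely determine.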